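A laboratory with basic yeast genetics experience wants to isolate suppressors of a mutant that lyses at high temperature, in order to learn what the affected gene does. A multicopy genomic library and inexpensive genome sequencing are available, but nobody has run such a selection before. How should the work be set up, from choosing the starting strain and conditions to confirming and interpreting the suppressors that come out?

Run multicopy and spontaneous selections in parallel, after first finding a clean selective condition. Use a deletion if you want bypass pathways, or a point allele if you also want direct partners. Confirm that the wild-type gene rescues and that lysis segregates 2:2, and obtain both mating types. Plate about 10⁷ cells at one-degree steps from 34 to 38°C and choose the lowest temperature giving no background growth. Maintain stocks at 25°C, with 1 M sorbitol if it helps, to avoid enriching suppressors early.

Transform enough cells for five to ten library equivalents, allow overnight recovery at 25°C, then shift, with empty vector and the wild-type gene as controls. A homozygous diploid can reduce background here by masking recessive suppressors. Rescue plasmids, retransform fresh mutant, sequence the insert ends and subclone to find the gene. Recovering the original gene shows the selection works, and PCR lets you discard repeats.

For spontaneous suppressors, plate 20 to 30 independent haploid cultures and keep one colony from each. Retest, cross to the mutant to check dominance and segregation, and sequence alongside the parent, checking for aneuploidy. Rebuild candidate mutations in a clean strain.

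Trust genes or pathways hit repeatedly. Suppression of a deletion implies downstream or parallel action, whereas allele specificity suggests interaction or stabilisation. Test suppressors against unrelated lysis mutants too, because general wall strengthening says little about your gene. Sorbitol-remedial lysis can also come from excess turgor, which a hit in the glycerol channel gene FPS1 would hint at. Before assigning a wall function, check for high intracellular glycerol, slow Zymolyase lysis and rescue by deleting both GPD1 and GPD2, which together favour a role in glycerol balance.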